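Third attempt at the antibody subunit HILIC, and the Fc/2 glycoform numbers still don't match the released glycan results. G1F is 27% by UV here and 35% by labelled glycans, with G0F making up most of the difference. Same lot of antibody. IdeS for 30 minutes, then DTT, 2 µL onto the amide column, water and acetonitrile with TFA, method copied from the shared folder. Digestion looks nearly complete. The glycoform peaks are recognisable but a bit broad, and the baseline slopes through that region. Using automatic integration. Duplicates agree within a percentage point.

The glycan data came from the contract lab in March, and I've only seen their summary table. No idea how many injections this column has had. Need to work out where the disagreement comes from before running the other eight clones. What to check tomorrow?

My best bet is integration. Broad peaks on a sloping baseline could lose G1F area or assign it to G0F, and duplicates would repeat the same error. Before injecting anything, I'll reprocess the existing runs with one common baseline and perpendicular drops, checking for valley-to-valley integration and a missed G1F isomer shoulder. If reasonable settings move G1F by several points, that's the leading explanation.

First thing, I'll also ask the contract lab for their chromatogram, assignments and normalisation. I need to know whether their G1F includes any coeluting species, then recalculate both datasets over the same glycans. Released glycans also include any Fab glycosylation, so I'll check the sequence for a site.

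Next is peak shape. A 2 µL aqueous injection can broaden HILIC peaks on a 2.1 mm column. I'll make fresh mobile phases, run a blank for subtraction, then inject 0.5, 1 and 2 µL of one digest. If smaller injections sharpen the peaks and shift the ratio, I'll use less volume. If all stay broad, I'll confirm 0.1% TFA and the column temperature, usually 60 to 80 °C, then try a new column and start an injection log. Sharp but overlapping peaks call for a shallower gradient. Digestion is low on the list, since a little uncut antibody is unlikely to explain eight points.

If the gap survives, I'll get LC-MS on the same digest to check assignments and estimate the ratio independently. If MS gives about 35%, my UV separation or integration still needs work. If it gives about 27%, I'll request a repeat glycan analysis on the same aliquot.

The eight clones can go once the ratio holds across injection volumes and the methods agree within two or three points, or the offset is explained. I'll lock the processing method and bracket the run with this lot.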